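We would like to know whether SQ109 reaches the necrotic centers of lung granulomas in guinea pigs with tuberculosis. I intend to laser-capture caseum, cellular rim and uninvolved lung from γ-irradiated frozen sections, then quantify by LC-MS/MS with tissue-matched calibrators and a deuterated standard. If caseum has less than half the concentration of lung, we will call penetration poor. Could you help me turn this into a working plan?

Tie each region to homogenates before applying that cutoff. In rabbit lung prepared this way, captured rims give about a tenth of the SQ109 concentration of whole cellular lesion homogenates, while uninvolved lung gives about 40% of its homogenate value. Similar tissues therefore look fourfold apart. Guinea pigs may or may not behave alike, but a distortion that large could decide your answer.

1. Freeze tissue promptly, dissect quickly and optimize extraction. SQ109 nearly vanishes from ex vivo caseum within a week. Loss over brief handling hasn't been shown, but freezing costs little. The rabbit gaps survive such care, so continue with the remaining steps.
2. In a few dosed animals, compare anatomically matched, irradiated samples of cellular lesion and of lung as homogenate, immediately extracted section and adjacent captured section. A fall confined to capture implicates handling, whereas a fall in both sections implicates sectioning, extraction or calibration. Add an unirradiated homogenate to test irradiation.
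3. Calculate each tissue's factor as unirradiated homogenate divided by captured concentration in the same animals. Match anatomy closely, since equating a rim with a whole lesion can remove a true difference.
4. Leave values alone if the factors are near one. Otherwise, multiply each tissue by its own factor and check agreement with homogenates across animals and times. Equal factors will change only the absolute levels.
5. If caseum has no homogenate, borrow the cellular lesion factor. Its accuracy there is unknown, so recalculate over a plausible range, for example from the lung factor to twice the lesion factor.

Why would captured tissue read low at all? The cause hasn't been identified. Breakdown during room-temperature dissection, poor extraction from sections and irradiation are all guesses. A standard added at extraction would miss each of them, while an unirradiated homogenate helps with all three.

Call penetration poor only if caseum stays below half of lung throughout your range. If it crosses that line, report the question as unresolved.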